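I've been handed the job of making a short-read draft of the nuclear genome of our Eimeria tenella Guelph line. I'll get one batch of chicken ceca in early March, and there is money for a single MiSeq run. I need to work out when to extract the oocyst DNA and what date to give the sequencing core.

With only one run, I need to aim for mid-April. Extracting once sporulation finishes could give me lots of DNA while costing roughly 90% of the nuclear depth I'd get at five weeks. I can't say whether that later gain comes from contaminating DNA decaying or from walls becoming easier to break, and neither stricter purification nor stronger lysis is a proven shortcut. I'll put the cleaned oocysts in 2% w/v potassium dichromate, shake them at 21 °C for about five weeks, and only then wash, bead-beat and extract.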